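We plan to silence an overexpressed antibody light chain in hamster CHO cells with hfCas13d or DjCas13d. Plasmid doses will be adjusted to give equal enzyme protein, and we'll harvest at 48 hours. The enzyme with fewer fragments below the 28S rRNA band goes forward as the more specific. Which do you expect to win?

Most people would ask about unequal expression, but your dosing covers that. My concern is that one consequence is standing in for an entire activity, so anything that acts without producing that consequence looks inert. Drug screens against the parasite Theileria meet this problem: a compound can deplete parasites while their host cells keep growing, possibly because enough parasites remain, and a host viability assay misses it.

Your gel requires stray cutting to include rRNA, which may be a preference of CasRx and its derivative hfCas13d. In human 293FT cells, DjCas13d spares rRNA while dysregulating hundreds of genes, and the cleaner hfCas13d occasionally fragments it. I can only suspect the same in CHO, but DjCas13d could tie or win undeservedly.

Don't rank or reject either enzyme by rRNA. Put untargeted mCherry in both backbones, and transfect four replicates each with targeting and non-targeting guides. At 48 hours, divide background-subtracted targeting fluorescence by that enzyme's non-targeting value. At comparable knockdown, take the ratio nearest one, and since your cell line is different, confirm with triplicate RNA-seq.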